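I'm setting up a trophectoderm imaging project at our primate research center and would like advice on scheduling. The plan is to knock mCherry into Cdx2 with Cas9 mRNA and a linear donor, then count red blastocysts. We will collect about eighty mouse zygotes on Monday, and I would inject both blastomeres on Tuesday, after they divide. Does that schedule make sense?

Yes, it does. Waiting for the first division sharply lowers the reporter-positive share in cynomolgus embryos, which is why monkey knock-ins are injected as zygotes. Your embryos are mouse embryos, and in mice two-cell injection gives better knock-in than zygote injection, so the wait works in your favor. Culture Monday's zygotes overnight, inject both blastomeres of each two-cell embryo on Tuesday, and count the red blastocysts as you planned.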